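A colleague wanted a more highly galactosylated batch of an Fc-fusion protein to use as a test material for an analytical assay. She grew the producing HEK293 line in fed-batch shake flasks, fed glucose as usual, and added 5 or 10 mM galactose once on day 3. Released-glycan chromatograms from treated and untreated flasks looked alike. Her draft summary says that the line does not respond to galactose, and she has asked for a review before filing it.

The glucose feed was never reduced, so galactose made up only a small part of the sugar these flasks received. A precursor can appear inactive that way and still shift glycans when it takes the place of much of the glucose. The summary should read "inactive as a single bolus with full glucose" until she has run the following retest.

1. Define S as the mass of glucose in a normal feed and f as the fraction to replace. The galactose stock volume is f × S divided by its concentration, and the glucose stock volume is (1 − f) × S divided by its concentration. Record that the fractions are by mass.
2. Set up replicate flasks at 0, 10, 21, 42 and 83% replacement. Reaching these large shares is the most important change.
3. Use the mixture at every scheduled sugar feed. Day 4 or day 7 is a reasonable start for a 14-day run.
4. Track residual glucose, viability and osmolality. Lower f wherever glucose is exhausted, because routine rescue additions would change the proportion under test.
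5. Measure galactosylation and titer against the glucose-only flasks, and take the lowest share that provides suitable material in sufficient yield.
6. Confirm that condition with the same line in a pH-controlled bioreactor, where the shift may be considerably larger.

Support for this approach comes from a few related CHO lines, and experience elsewhere is mixed, so she must establish whether it carries over to HEK293. Competition with glucose is also only a possible explanation, because moving from a bolus to replacement changes dose and timing too. She can check by giving extra flasks the same galactose amounts on the same days with undiminished glucose. If these respond equally well, cutting glucose is unnecessary for her line.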